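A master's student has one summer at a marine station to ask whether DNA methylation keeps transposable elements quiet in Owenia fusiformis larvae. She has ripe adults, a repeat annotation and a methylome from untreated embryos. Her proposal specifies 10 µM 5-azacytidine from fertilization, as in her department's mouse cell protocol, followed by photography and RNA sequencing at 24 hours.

**Would malformed embryos show that her treatment worked?**

They would not. In Owenia, 5-azacytidine disrupts development without detectably removing methylation, and substituting decitabine prevents the first division. Potency in mice is a poor guide, since these analogs behave differently even among related invertebrates.

**How should she pick a treatment?**

She should test candidates simultaneously beside solvent controls in three or more crosses. These should include zebularine at 10, 25, 50 and 100 µM, plus 5 µM GSK-3484862. That inhibitor awaits testing in annelids, but removes most methylation without visible defects in Nematostella, where the analogs are toxic. She should measure the methylated fraction of CpG calls by shallow enzymatic methyl sequencing with conversion controls. The lowest dose that repeatedly reduces it while sparing gastrulation and the body plan is her choice.

**What effect should she plan around?**

With 50 µM zebularine, she should expect a drop of a few percent and many undersized but patterned larvae. That is usable. Her pilot's paired differences, with mean d and standard deviation s, call for roughly 8(s/d)² + 2 crosses at 80% power. Blaming any transposon activation on demethylation will still take independent support, such as genetic disruption.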